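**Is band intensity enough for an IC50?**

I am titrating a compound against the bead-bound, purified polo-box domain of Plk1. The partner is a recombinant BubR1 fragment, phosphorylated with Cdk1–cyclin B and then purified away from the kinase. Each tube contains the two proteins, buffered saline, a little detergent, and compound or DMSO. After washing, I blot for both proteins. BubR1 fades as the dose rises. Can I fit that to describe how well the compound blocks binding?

**Best answer**

A BubR1 band appears in a pull-down when its docking site carries a phosphate and the polo-box domain is free to bind it. The band can therefore fade through either loss of the phosphate or blockade of the domain.

The first route matters when living mitotic cells are treated. There, inhibiting Plk1 probably lowers Cdk1 activity, and BubR1 recovery can fall by something like half without competition. That calls for reading phosphorylated PBIP1/CENP-U and including a compound-resistant bait.

Your fragment, however, was phosphorylated beforehand and separated from the kinase. Your tubes hold no kinase, phosphatase or ATP, so the compound has no way to change priming. Go ahead with the ordinary analysis.

1. Use one batch of fragment throughout, with equal beads and DMSO in every tube. Allow binding to reach equilibrium, and keep the washes brief and identical.
2. Include beads without the domain to measure background, and unphosphorylated fragment to confirm that binding depends on the phosphate.
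3. Image within the linear range, and calculate R = background-subtracted BubR1 / recovered polo-box domain.
4. Convert each dose to fractional inhibition with 1 − R(dose) / R(DMSO).
5. Fit a four-parameter logistic curve against log concentration, making sure that your doses cover both plateaus.
6. Repeat independently and report the IC50 with its uncertainty. State the protein concentrations too, because the value depends on them.

You can read the result as direct inhibition of binding under those conditions, provided the compound stays soluble across the range.

Should you later dose cells, bear in mind that not every lab sees the indirect loss. You can check for it then by asking whether BubR1 also leaves a Plk1 mutant that binds phosphopeptide but resists your compound. For the present titration, BubR1 is a sound readout.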